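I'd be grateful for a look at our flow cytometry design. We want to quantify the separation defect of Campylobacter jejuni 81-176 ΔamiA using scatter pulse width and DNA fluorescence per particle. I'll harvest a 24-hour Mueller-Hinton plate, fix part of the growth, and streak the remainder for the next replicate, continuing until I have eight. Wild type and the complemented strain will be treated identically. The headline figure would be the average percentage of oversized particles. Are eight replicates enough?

The way you generate the replicates matters more than their number. Yours are eight successive passages, and this mutant changes over that span. It grows faster, and its longest chains are gone by about the fifth, although sequencing finds no suppressor. The evidence is what has been seen at the bench and in micrographs, so I can't translate it into a percentage of events. Your average would mix early and partly recovered cells and make the defect look smaller.

Use independent, minimally passaged isolates as the replicates. If you have only a long-running culture, try constructing the deletion again. Log each isolate's passage number and harvest its earliest available 24-hour plate with both controls. Before cytometry, image some of that harvest on a 1% agar slab, clumps included, because straining and singlet gates can discard the long chains you care about.

Then carry each isolate through five passages and repeat with identical settings. Make the early-isolate average your headline figure, and plot each isolate's later value beside its early one.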